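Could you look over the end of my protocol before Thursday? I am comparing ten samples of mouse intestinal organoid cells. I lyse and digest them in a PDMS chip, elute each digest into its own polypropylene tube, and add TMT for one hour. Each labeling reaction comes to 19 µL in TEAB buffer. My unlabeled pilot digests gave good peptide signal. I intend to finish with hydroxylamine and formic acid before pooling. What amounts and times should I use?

Go ahead with hydroxylamine. It becomes a concern when the quench and the formic acid addition take place inside PDMS, where the combination can cause bubbles and darkened channels. That situation calls for an hour with Tris instead. Your peptides are already in polypropylene before labeling, so neither reagent touches the chip and the standard procedure applies.

1. Add 1 µL of 5% hydroxylamine to each 19 µL reaction, which gives 0.25%.
2. Mix, spin down, and leave the tubes for 15 minutes at room temperature. Keep the samples separate until then so that active tag cannot reach another sample's peptides.
3. Add 20 µL of 10% formic acid to reach 5%, and confirm that the solution is acidic. Any brief fizzing from the bicarbonate can vent from the open tube.
4. Pool the ten samples, evaporate any acetonitrile that would weaken binding, and desalt on C18.

When the spectra arrive, search with TMT as a variable modification. Report the fully labeled fraction, since a peptide with one tag may still have an unlabeled site.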